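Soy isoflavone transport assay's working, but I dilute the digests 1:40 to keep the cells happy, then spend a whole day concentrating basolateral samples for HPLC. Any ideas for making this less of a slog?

I'd first try to get rid of the concentration step by running the basolateral samples on LC-MS/MS, even if that means paying a core facility. It is usually far more sensitive than UV for daidzein and genistein, so you can often just add internal standard and an equal volume of acetonitrile, spin, dilute to suit your gradient and inject. Send a few existing samples before committing.

If you're staying with UV, put more analyte on the column. Samples in HBSS are aqueous, so isoflavones focus at the head of a C18 column, and a standard 4.6 mm column will often take 100 to 200 µL if you start at 5 to 10% organic. Acidify slightly, use a guard column, and read near 250 nm for daidzein and 260 nm for genistein. You can also use the smallest recommended receiver volume and collect a single endpoint if you don't need kinetics.

Then see whether you can ease the 1:40. Bile salts and proteases are the usual reason cells need that much dilution. Spinning the clarified digest through a 3 kDa filter (4,000 g, 60 minutes, 4 °C) may get you to 1:10, which gives up to four times the signal. A 10 kDa filter removes intact enzymes but can still leave monolayers leaky at that strength, even with normal viability. This varies between labs and foods, so run a food-free digest alongside the soy at 1:10, 1:20 and 1:40, with TEER and lucifer yellow over your full exposure. Inhibiting proteases with Pefabloc or lowering the bile may also help. Check isoflavone recovery after any change, since bile helps keep the aglycones dissolved and filters can bind them or hold them back in micelles.

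If you still need to concentrate, use 96-well polymeric reversed-phase SPE. Load the acidified samples, wash with water, elute in a small volume of methanol and dry the whole plate together, which should take a couple of hours.

It's also worth treating a few samples with glucuronidase and sulfatase if you don't already. Caco-2 cells conjugate isoflavones extensively, so you may be missing much of what crossed. I'd try the larger injection and the dilution series this week, since together they may be enough.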